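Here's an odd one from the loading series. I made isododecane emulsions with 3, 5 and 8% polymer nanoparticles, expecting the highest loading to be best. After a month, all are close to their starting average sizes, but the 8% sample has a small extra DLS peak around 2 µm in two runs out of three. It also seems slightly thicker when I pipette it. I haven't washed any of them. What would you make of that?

I'd suspect Ostwald ripening, mild flocculation or both. Isododecane is slightly water soluble, and higher loadings give smaller droplets and spare particles, which can speed ripening while the DLS average barely moves. Spare particles can also push droplets into loose clusters, which better explains the thickening.

Compare initial and current polydispersities for all three, since a clear rise indicates broadening. If possible, confirm by analytical centrifugation, which separates droplets by size.

Look at a barely diluted drop under the microscope beside the 5% sample. Clusters that disperse on dilution indicate flocculation, while large single spheres indicate ripening or coalescence. If you see neither, repeat the DLS with filtered diluent, since dust or bubbles can give that peak.

Gently centrifuge a portion, replace the lower aqueous layer with fresh continuous phase and redisperse. If the peak and thickness disappear, excess particles probably caused flocculation.

Next batch, I'd use 3% or 5%, whichever broadened less, alongside a squalane control, which should barely change if ripening is responsible.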